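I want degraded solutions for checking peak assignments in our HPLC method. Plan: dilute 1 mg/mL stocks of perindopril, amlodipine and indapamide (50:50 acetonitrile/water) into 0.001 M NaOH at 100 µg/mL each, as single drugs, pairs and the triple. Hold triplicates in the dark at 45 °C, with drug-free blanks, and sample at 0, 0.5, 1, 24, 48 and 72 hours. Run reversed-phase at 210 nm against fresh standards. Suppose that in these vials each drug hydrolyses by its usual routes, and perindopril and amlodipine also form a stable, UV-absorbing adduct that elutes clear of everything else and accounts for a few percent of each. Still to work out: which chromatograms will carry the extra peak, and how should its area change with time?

The adduct needs both perindopril and amlodipine, so I start with the vials containing both and ask whether anything would change that pattern.

Could the equal-mass mixture make the result peculiar to these proportions? Each drug is at roughly 0.2 to 0.3 mM, and changing the ratio would alter the rate and yield of a reaction between two of them. But it would not change which vials contain both partners, and a few percent conversion is ample for peak assignment. The ratio would matter if I wanted to predict impurity levels in tablets.

I also notice that 1 mM hydroxide is only a modest, unbuffered excess. Acidic groups and hydrolysis will consume some, especially in the triple, which also carries 15% acetonitrile against 10% in the pairs. That could shift rates appreciably, so I would record the pH and not expect matching areas. Since the adduct forms under these conditions and is well resolved, this affects its size more than its assignment.

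I expect the extra peak in the perindopril plus amlodipine pair and in the triple, and absent from the single drugs, the other two pairs, the blanks and fresh individual standards. Its area should be essentially zero at time zero, probably small at 0.5 and 1 hour, and larger at the later samples, with growth slowing towards a plateau as hydrolysis depletes the parents. Because it is stable, it should not fall, although it may still be rising at 72 hours. The plan will serve as written.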